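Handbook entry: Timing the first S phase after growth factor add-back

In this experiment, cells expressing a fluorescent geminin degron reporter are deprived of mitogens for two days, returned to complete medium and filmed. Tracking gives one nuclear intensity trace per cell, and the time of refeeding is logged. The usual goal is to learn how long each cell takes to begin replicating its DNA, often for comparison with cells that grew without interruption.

A geminin trace reports APC/C-Cdh1 inactivation, and the gap between that event and detectable DNA synthesis depends on the cell's history. The two roughly coincide in cycling cells. In the first cycle of starved and released MCF10A cells, EdU becomes detectable about an hour after the reporter starts rising, so the rise alone calls entry early.

1. Fit F(t) = a + b·t + c·max(0, t − t0) around the start of each sustained rise to obtain the onset, t0. Keep this detector throughout, because changing it changes the delay.
2. Film released and cycling wells together, because each condition needs its own offset.
3. While many cells are entering S phase, give a 10–15 minute EdU pulse, fix immediately and match cells to their traces. This ties synthesis to a known time after onset.
4. Bin cells by time from onset to fixation. Start with 20–30 minute bins and aim for over 50 cells in each to steady the medians.
5. Plot median EdU per bin for each condition. The delay, d, is where the median rises and stays above that of reporter-low G1 cells, which define background.
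6. Calculate entry time as t0 + d − release time.
7. Confirm that replicates agree and that d is near zero in cycling wells. View single-cell EdU on a log scale, because medians can hide early starters.

The offset is a population estimate, and very slow synthesis may go undetected. The one-hour value rests on limited evidence from one line, so remeasure it for other lines, reporters, later cycles or other forms of quiescence, and never apply it to cycling cells. If you cannot calibrate, use one hour for starved cells as a stated assumption, or label the uncorrected times as APC/C-Cdh1 inactivation.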